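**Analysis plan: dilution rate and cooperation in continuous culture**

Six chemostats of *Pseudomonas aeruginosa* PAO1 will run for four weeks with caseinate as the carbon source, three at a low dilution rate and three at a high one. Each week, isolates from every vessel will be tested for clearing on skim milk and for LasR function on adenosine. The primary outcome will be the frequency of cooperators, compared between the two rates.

The customary analysis would count every isolate that passes both plates as a cooperator. That count would include rpoS mutants, which arise during casein passage and can reach about 25%. They lack the aminopeptidase PaAP and so grow poorly alone, yet they outcompete cooperators when rare, presumably by drawing on others' PaAP while avoiding the expense of the RpoS regulon.

All isolates will therefore also be patched on ammonium-free M9 agar supplemented with 0.5% N-acetyl-L-glutamate (NAG) and 0.5% sodium pyruvate, with ancestral and rpoS null controls. Those showing at most marginal growth after 24 hours at 37°C will be classed as putative rpoS mutants. To detect partial mutants, the remainder will be grown in liquid NAG for 18 hours from an OD600 of 0.05, by which time wild type exceeds 1.

Several failures will be verified by rpoS sequencing and by 24-hour growth in 1% caseinate, alone and at 1:99 with a psdR-matched cooperator. We will compare dilution rates using each vessel's fraction of isolates that pass milk, adenosine and both NAG tests.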